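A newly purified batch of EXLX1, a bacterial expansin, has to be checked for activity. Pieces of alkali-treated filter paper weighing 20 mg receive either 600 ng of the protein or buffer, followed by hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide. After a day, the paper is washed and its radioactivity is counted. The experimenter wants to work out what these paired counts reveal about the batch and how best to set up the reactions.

Let B be the background with inactive HTG, and let H be the counts that HTG alone contributes at a given pH. Then the buffer control gives C₀ = B + H. Added protein multiplies H by a specific expansin factor S and a nonspecific factor N, giving C₁ = B + H × S × N. Therefore,

R = (C₁ − B) / (C₀ − B) = S × N.

N arises because any protein may keep HTG from becoming immobilised on cellulose. Including 0.33 mg/ml bovine serum albumin in both reactions should bring N near 1, while genuine stimulation survives even a large excess.

H cancels, so maximising it at HTG's optimum, pH 5.5, does not maximise R. Indeed, S is near 1 there, making active expansin look dead. It is moderate at pH 6 to 6.8 and greatest at 4.5.

This pattern is unexplained and rests on limited evidence, so measure R in triplicate at pH 4.5, 5.5, 6 and 6.8, using known active expansin. Choose the largest reproducible R with counts well above B, then test the new batch at that pH.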